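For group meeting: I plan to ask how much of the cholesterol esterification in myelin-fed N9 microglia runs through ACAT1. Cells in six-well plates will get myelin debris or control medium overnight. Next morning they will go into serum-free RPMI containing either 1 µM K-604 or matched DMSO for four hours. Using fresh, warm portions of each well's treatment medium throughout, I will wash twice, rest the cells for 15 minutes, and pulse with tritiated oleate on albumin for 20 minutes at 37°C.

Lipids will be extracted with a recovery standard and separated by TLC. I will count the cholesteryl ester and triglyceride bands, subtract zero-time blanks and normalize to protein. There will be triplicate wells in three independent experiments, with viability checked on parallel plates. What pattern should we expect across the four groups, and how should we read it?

Overnight, myelin cholesterol should pass through lysosomes and reach the endoplasmic reticulum, where ACAT1 can esterify it. We therefore expect the highest cholesteryl ester counts with myelin plus DMSO, lower counts in unfed cells, and a marked fall with K-604 in both, with the larger absolute drop after myelin. Triglyceride labelling should change little with the drug.

K-604 is reversible, so it could leave the cells during the washes and rest, allowing a rebound as accumulated cholesterol is esterified. But every wash, the rest and the pulse use each well's own treatment medium, so inhibition is maintained. Serum-free medium also leaves little opportunity for cholesterol efflux or esterification by serum LCAT.

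The oleate has other destinations, including phospholipids, triglyceride and oxidation, and unlabelled fatty acids from myelin could dilute it. That risks understating the stimulation by myelin, but should largely cancel between drug and vehicle within each feeding condition. A small rise in triglyceride counts could reflect diverted oleate, whereas a fall in both bands would suggest impaired uptake or toxicity, which the viability plates help distinguish. Esters stored overnight are unlabelled and will not count, while the recovery standard and zero-time blanks cover extraction losses and tracer carryover.

We can run this as planned. Within each experiment and feeding condition, we will calculate the fraction of ester labelling removed by K-604, treating the three experiments as our replicates. A large reduction with triglyceride and viability preserved, which seems the likeliest outcome, would mean that ACAT1 carries most esterification during the pulse. We should read that fraction as a probable lower bound, because 1 µM may leave some ACAT1 active and the remainder need not belong to ACAT2.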